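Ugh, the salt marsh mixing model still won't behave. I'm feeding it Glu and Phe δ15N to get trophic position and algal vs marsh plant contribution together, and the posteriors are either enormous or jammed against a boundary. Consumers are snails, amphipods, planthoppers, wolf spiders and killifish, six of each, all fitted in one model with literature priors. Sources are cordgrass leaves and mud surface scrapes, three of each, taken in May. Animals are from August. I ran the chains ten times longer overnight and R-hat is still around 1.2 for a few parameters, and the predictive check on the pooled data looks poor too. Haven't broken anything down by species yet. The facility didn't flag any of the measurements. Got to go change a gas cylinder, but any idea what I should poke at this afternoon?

My best bet is that your sources don't represent what the animals ate, leaving the model unable to separate diet from trophic position. Beta (Glu minus Phe in the producer) is conventionally about +3.4‰ in algae and negative in many vascular plants, so a change in source proportion can trade off against a whole trophic level. Longer chains won't fix that.

First, plot raw Glu against Phe, coloured by species, with sources and expected trophic position lines added. Then check these in order:

- If the sources overlap in Phe, or consumers fall outside their range, the baseline is the problem. Overlap gives enormous posteriors, while outlying consumers push proportions to a boundary. Scrapes mix algae with cordgrass detritus, and May values may not hold in August. Widen the source uncertainty for now, and get late summer cordgrass and isolated diatoms when you can.
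- If one species sits oddly, it may be distorting shared parameters. Planthoppers are your best check, since they should be near position 2 and almost entirely cordgrass fed, though sap feeding and symbionts can shift their values. Snails and amphipods eat microbially reworked material, so they may need a standing dead cordgrass source. Fit each species separately to see which fail.
- If the wolf spiders sit barely above their likely prey, suspect the shared discrimination factor. Spiders appear to add only about 1.9‰ to Glu minus Phe, which the model would read as a lower position or more cordgrass. Give their own step a separate prior (1.9‰, SD 1.4‰), keeping 7.6‰ for the steps below.
- If everything is offset similarly, suspect the priors. Compare your measured cordgrass beta with the literature value, check its sign in the code, and allow around 1.5‰ SD on the usual 7.6‰ discrimination factor.
- If the data look sensible, simulate from known values and refit. Failure to recover them, especially with ridges in the pairs plots, points to coding or identifiability.

If Phe can't separate the sources, add bulk δ13C from leftover material, ideally with δ34S because cordgrass and benthic algae can be close in carbon. Failing that, fix the algal share at several plausible values per species and report trophic position across that range.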